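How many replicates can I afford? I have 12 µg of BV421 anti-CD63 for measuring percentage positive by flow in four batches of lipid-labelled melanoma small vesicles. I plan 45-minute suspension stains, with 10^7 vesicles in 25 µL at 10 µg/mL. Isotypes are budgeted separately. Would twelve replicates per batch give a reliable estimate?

Best answer: Your replicate count depends on making each reaction small without reducing its contents. If that leaves particles underlabelled, every repeat shares the bias, and averaging only makes the wrong value more precise.

You could get tight error bars around a quarter of the CD63 percentage that 100 µL would give. This unexplained loss spares CD81 and CD9, and doubling the antibody concentration may not fix it, so volume and input need testing marker by marker.

Budget initially for 100 µL at 10 µg/mL, or 1 µg per tube. Spend 2.5 µg comparing duplicates of that reaction with duplicates of 2.5 × 10^6 vesicles in 25 µL at the same concentration. If they agree, the remainder buys nine small replicates per batch. If the small version reads lower, run two large ones per batch. Either way, report your conditions, since even 100 µL may not label everything.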